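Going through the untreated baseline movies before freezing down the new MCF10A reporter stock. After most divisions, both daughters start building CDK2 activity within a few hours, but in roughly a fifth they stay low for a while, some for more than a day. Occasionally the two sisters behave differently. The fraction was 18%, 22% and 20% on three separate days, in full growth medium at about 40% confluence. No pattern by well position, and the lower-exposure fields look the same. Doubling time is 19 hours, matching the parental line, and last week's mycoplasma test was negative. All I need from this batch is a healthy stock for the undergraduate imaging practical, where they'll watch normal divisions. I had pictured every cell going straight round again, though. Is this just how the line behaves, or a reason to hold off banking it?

This is how the line behaves, so go ahead and bank it. MCF10A cells are well known to split after mitosis into those that rebuild CDK2 activity straight away and those that pause in a CDK2-low state, and about a fifth is typical in full medium. The pause largely reflects p21 induced by ordinary replication stress in the mother cell, along with her recent mitogen signalling. Sisters usually agree, but an occasional mismatch is normal. Your steady fraction, parental doubling time and negative mycoplasma test all point to a healthy stock.

Freeze while they are still growing well, at around 60 to 80% confluence. About a million cells per vial in growth medium with extra serum and 10% DMSO works well, cooled at roughly 1°C per minute and then moved to liquid nitrogen. Thaw one vial a week later to confirm recovery and reporter brightness.

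For the practical, thaw about a week ahead, passage once or twice, and aim for 30 to 50% confluence in medium with fresh EGF, since crowding or spent medium will increase the pausing. Frames every 10 to 15 minutes will catch the divisions. Keep one of these baseline movies as a backup, ideally with a mismatched sister pair, which makes a lovely teaching example.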